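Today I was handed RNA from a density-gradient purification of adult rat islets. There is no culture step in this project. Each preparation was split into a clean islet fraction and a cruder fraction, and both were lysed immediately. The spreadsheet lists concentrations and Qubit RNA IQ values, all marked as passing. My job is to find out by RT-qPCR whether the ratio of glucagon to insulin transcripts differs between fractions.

The cruder fraction holds more acinar tissue, so RNase exposure probably lines up with my comparison. Unequal decay of the two transcripts could shift their ratio without any biological difference. Those passing marks don't reassure me, because the IQ dyes can flatter heavily fragmented RNA. With neonatal pig islets I would presume an RNA integrity number (RIN) around 2 to 3 through the first day of culture. I can't transfer that figure to rats, but both fresh fractions deserve suspicion.

I'll note acinar content and get TapeStation traces before making cDNA. I want paired fractions close in RIN and ideally at 7 or above. Values from 5 to 7 get a warning, and those below 5 mean recollection.

Support for distrusting IQ is slim, so I'll line it up against RIN and raw reference Ct, using equal input and the full range from intact to wrecked RNA. My summary will show RIN and rejected tubes by fraction. If every crude fraction fails, these samples can't reliably answer the question.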